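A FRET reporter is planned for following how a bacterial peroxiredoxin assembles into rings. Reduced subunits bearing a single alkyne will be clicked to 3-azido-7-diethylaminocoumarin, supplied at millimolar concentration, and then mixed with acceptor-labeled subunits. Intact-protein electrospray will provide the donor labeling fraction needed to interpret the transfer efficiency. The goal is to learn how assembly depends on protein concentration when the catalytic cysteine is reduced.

Interpreting FRET requires donors at a known site on otherwise unaltered subunits, so begin with what each reaction does to the mass M.

Clicking conserves every atom and gives M + 258.28 Da. However, millimolar azidocoumarin also modifies a reduced bacterial peroxiredoxin within an hour without copper or alkyne. One product is assigned as addition with N₂ loss, giving M + 258.28 − 28.01 = M + 230.27 Da. The other is assigned as sulfur loss, giving M − 32.06 Da.

A labeling fraction calculated only from the parent and click peaks omits these species, so altered subunits could enter the assembly curve unnoticed. Search for both shifts from the parent and from the clicked mass, with the window extended below M. For the same reason, the dye-only control should be an azide-free analogue.

To isolate the side reaction, expose reduced, alkyne-free protein to azide or vehicle without copper, matching concentration, buffer, light and time. Desalt and compare. If peaks appear, try reversible thiol protection and darkness, then retest. Build the reporter only under conditions that leave no new peaks.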